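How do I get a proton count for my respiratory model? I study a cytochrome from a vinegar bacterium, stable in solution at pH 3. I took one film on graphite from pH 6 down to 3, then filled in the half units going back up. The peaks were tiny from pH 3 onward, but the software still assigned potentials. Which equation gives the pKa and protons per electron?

Hold off fitting, because those tiny peaks could produce a fictitious pKa and proton count. Your cytochrome may have been irreversibly inactivated on graphite despite its stability in solution. That would compromise the whole upward leg too.

Exclude everything from the collapse onward. Remeasure with a new film per pH, bracketed by scans at 6. Keep points with clear waves whose films regain as much baseline-corrected area, proportionally, as a control swapped repeatedly into pH 6. Fit only that range. At 25 °C, a slope of −59 mV per unit means one proton per electron.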